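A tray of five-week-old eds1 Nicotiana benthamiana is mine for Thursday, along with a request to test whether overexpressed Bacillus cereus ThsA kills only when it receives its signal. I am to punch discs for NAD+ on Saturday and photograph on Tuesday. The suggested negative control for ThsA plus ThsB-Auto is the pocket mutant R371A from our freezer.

R371A would spoil Tuesday's photographs. In these leaves it drains more NAD+ than unstimulated wild type and kills tissue in about five days without any ThsB, so I could mistake signal-dependent killing for general toxicity. Before any pocket mutant serves as my negative control, I need to compare it with wild type in our plants, both without ThsB, and reject it if NAD+ falls further.

On Thursday I'll use two pairings that leave tissue alive: catalytically dead ThsA N112A with ThsB-Auto, and wild-type ThsA with inactive ThsB-Auto E85Q, at OD600 0.40 each.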